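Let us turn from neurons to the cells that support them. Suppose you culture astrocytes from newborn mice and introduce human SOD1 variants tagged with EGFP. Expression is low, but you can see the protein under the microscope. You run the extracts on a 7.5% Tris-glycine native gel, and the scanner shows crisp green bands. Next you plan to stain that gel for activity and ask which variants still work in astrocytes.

Think about what the scanner cannot see. Every astrocyte also makes untagged mouse SOD1, which will show up as soon as you stain. You might expect the bulky fusion to run well behind it, but native gels sort by charge and shape too, and here the two end up too close for trustworthy densitometry. With expression as low as yours, even a dead variant could look respectable on borrowed activity.

So change the tag to tdTomato, which moves the fusion far enough away to measure. Save your green constructs for the microscope and for denaturing immunoblots.

That advice rests on qualitative observations in a single cell line, so test it in your astrocytes. Load untransfected extract and an inactive fusion, such as G85R, beside your samples. Scan, stain with NBT and riboflavin, and overlay the pictures. If either control clears where a fusion sits, change the gel percentage or run length.

Once those positions are clean and both signals scale with loading, divide each fusion's background-corrected clearing by its fluorescence. Compare like species, and set that gel's wild type to one.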